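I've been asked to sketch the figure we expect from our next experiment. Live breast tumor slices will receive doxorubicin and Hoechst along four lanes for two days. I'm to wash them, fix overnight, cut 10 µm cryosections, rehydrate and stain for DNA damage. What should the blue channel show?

I want to draw four stripes, but nothing bonds this marker permanently to its first location, and a label that gets loose goes on signaling wherever it lands. In PET cell tracking, radioactive metal escapes from dying cells and lights up bone they never reached.

My equivalent of bone is the tissue between lanes, so I'd be overestimating the treated area. Indeed, Hoechst stripes can survive fixing and sectioning of tumor slices, only to spread to every nucleus on wetting, probably through leftover dye. I could get solid blue.

I'll sketch two panels, then. The first, which should show stripes, will be a section air-dried in the dark and imaged before any buffer or mountant. The second will be that section after immunostaining, aligned to the first by its edges.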